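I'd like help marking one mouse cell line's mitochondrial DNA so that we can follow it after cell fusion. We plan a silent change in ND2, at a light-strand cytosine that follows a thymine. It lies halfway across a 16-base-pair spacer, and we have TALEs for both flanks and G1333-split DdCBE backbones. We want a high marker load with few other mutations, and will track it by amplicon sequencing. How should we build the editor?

Start with the fact that the deaminase fragments differ from each other, and either could go on either flank. With this kind of editor, that decision helps determine which side of the double helix is modified. The likely explanation is that it changes the direction in which the reunited enzyme faces.

Your marker needs activity on the light strand. The intuitive design, with the C-terminal fragment on the light-strand TALE, favours the other one. You would risk a faint marker, and repeating the treatment to strengthen it would give unwanted mutations more chances to accumulate.

Instead, fuse G1333-C to the TALE that recognizes the heavy strand and G1333-N to the one that recognizes the light strand, which carries your cytosine. Order each monomer as mitochondrial targeting signal, TALE, deaminase half and uracil glycosylase inhibitor. Build the reciprocal too, and compare sorted cells after a week.

For a clean marker, measure mean cytosine-to-thymine frequency at non-target positions across the mitochondrial genome, relative to untreated cells. If it is raised, place a hammerhead ribozyme before the polyadenylation signal, link the monomers with T2A, or do both, which can reach background. Measure the marker load again before fusing the cells.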